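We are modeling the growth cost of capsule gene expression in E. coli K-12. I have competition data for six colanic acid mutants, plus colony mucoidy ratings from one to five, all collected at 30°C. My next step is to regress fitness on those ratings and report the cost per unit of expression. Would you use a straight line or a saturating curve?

Replace the predictor before fitting either. Your ratings may largely track polymer release, so a low-rated mutant that retains its capsule could have the highest expression, distorting or even reversing your slope.

Quantify *wza* by RT-qPCR under competition conditions, normalize to 16S rRNA and then the parent, and corroborate with *rprA*. Try a spin before collecting RNA, and extract from whole culture if the liquid stays turbid, since encapsulated cells can escape the pellet. Evidence for this mismatch is narrow, so compare your ratings with the transcripts. Until then, leave the cost unestimated.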